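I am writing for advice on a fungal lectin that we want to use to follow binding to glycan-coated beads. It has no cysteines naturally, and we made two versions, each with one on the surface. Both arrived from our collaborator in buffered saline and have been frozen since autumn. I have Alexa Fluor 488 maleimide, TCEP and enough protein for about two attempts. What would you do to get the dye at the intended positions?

Spend a few micrograms of each version on a nonreducing SDS gel before committing either to dye. Load untreated protein, a TCEP sample, and a sample given 10 mM DTT for 30 minutes at room temperature. A band at twice the subunit mass suggests that the cysteines paired during storage. Such dimers can survive TCEP yet yield to DTT. Nobody knows how widespread that is, so judge each version separately, adjusting concentration and time until you have essentially all monomer.

Reduce each batch accordingly and desalt it well, as residual DTT will consume your reagent. Immediately add five equivalents of dye for two hours at room temperature near pH 7.4, with wild type as a control that should barely label. Remove free dye and aim for one per subunit.

If you fall short, recheck reduction and DTT removal. An overnight reaction can decorate lysines, and that lectin might still bind your beads and be displaced by unlabeled protein. Finish with a tryptic digest and tandem mass spectrometry, allowing dye on cysteine, lysine and the amino terminus. Accept only cysteine labeling.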